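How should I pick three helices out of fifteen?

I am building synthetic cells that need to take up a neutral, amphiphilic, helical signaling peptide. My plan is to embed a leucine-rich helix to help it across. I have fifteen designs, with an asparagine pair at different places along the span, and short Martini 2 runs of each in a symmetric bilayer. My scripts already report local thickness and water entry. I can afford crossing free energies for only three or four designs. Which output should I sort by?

Neither is enough, because your asparagines sit at different depths. Water entry peaks when polar residues lie partway into a leaflet, whereas the crossing barrier generally keeps falling as they approach the midplane. Central residues reduce the density of lipid tails in the core while leaving it dry, and that loss appears to ease crossing in itself. Sorting by water or thickness could therefore discard your best helix. Add a tail count as follows.

1. Run each design and a polyleucine reference for at least a microsecond in identical bilayers, with replicas. Drop any design that leaves the transmembrane state.
2. Calculate T, the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the membrane center vertically. This is the measurement that matters most.
3. Calculate W, the mean number of water beads within 2.5 nm laterally and 2.0 nm of the center vertically. Inspect the leaflets separately for off-center pairs.
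4. Plot T(reference) − T(design) and W(design) − W(reference) against residue depth. Show replica errors, since counts may differ by only a few percent.
5. Choose the designs with the greatest tail loss, using water to separate similar ones. Never drop a central design for being dry, and go deeper when the differences are unresolved.

Spend your free-energy budget on those three, plus the wettest design as a contrast. The ranking is an inference from limited simulations, and labs have had mixed results, so you need that check. With one fixed peptide, a cheaper option is its transmembrane free energy relative to its adsorbed state, which tracks the barrier linearly. Any weighted blend of the counts needs calibrating against your own barriers.

Both counts miss direct attraction between helix and peptide, which matters if you vary aromatic content or polar patch compactness. Revisit the cutoffs for other membranes or models, and do not assume the ranking carries over to charged, nonhelical, or pore-forming peptides.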